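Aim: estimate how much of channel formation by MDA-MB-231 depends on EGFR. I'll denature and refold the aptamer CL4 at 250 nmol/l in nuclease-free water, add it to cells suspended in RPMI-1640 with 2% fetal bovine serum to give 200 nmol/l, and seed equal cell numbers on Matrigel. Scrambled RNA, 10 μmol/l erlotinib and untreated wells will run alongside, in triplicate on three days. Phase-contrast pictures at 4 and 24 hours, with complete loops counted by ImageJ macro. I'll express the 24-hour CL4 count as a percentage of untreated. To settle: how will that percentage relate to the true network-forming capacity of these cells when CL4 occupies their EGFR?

I'll start with what goes into the well besides RNA. The aptamer is refolded at 250 nmol/l and used at 200 nmol/l, so its solution makes up four fifths of the final volume. That solution is water. Only one fifth is medium, which puts the cells at roughly 60 mOsm/kg instead of about 290, with serum down to 0.4% and nutrients, calcium and bicarbonate diluted fivefold.

Is that enough to matter? Cells can regulate their volume after a modest dilution, but this is a severe shock. I expect rapid swelling, poor attachment and spreading, and substantial death. Salts in the Matrigel will soften it somewhat, depending on the gel volume, but are unlikely to restore normal conditions. Untreated and erlotinib wells, in ordinary medium, escape all of this.

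I also wonder whether CL4 itself could kill cells and so remove loops. EGFR inhibition can affect survival, but these cells carry mutant KRAS and are relatively resistant to it, so I expect any such effect within 24 hours to be small beside the osmotic injury.

Scrambled RNA prepared the same way should lose its networks too, which would expose the problem, probably by the 4-hour pictures. Normalising to it would not rescue the estimate, because I would be comparing two damaged cultures with counts near zero.

I therefore expect the CL4 percentage to fall far below the cells' true network-forming capacity with EGFR occupied, possibly to almost zero, greatly overstating EGFR dependence. I would refold a concentrated stock, for example 20 μmol/l if folding remains good, and dilute it 100-fold into medium. Every well should get the same 1% water and matched DMSO. I would then express CL4 relative to scrambled RNA, confirm that scrambled resembles untreated, and check viability at 24 hours.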